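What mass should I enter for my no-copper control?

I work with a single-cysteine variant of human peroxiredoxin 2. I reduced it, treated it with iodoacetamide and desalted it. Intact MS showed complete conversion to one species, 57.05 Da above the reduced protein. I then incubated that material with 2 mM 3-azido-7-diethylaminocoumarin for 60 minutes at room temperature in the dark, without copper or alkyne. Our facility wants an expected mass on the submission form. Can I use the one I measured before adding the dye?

Use the mass you measured after iodoacetamide treatment, which is the reduced protein plus 57.05 Da. That is the right expectation for this control.

Leaving out copper and alkyne is not always enough to justify that answer. When a protein has a reactive free cysteine, a millimolar aryl-type azide can modify it within an hour at room temperature. The thiol attacks the azide, nitrogen leaves, and a sulfenamide remains. With your dye, that would add 258.28 − 28.01 = 230.27 Da. Such spectra can also contain a sulfur-loss species 32.06 Da below the reduced protein. For a sample with its thiol still free, you would list both alongside the parent.

Your protein has only one cysteine, however, and your spectrum shows that it was completely alkylated before the dye went in. The resulting thioether is stable under your conditions and leaves no thiol to attack the azide. You therefore have no reason to add either product to the form. Submit the single capped mass, use the facility's normal deconvolution settings, and compare the result with your earlier spectrum.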